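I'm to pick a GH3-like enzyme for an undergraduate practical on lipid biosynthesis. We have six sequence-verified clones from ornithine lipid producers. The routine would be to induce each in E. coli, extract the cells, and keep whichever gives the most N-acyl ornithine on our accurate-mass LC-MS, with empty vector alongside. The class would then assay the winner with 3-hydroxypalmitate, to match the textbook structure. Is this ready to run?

Anyone would first ask about mistaking a host lipid for product, but accurate mass and the empty-vector strain cover that. I'm less comfortable with ranking catalysts in a place where I don't set the reactant concentrations. When supply is limiting, output says more about the supply than about the catalyst, and at the extreme every contestant scores zero.

My six would all be drawing on E. coli's free fatty acid. There's probably very little, though nobody has proved that this is why an active GH3-like enzyme can make nothing detectable in cells. I might decide that we own no usable clone. The class substrate is a separate gamble: for one such enzyme, 3-hydroxypalmitate gives a very weak signal while plain chains give strong ones. I couldn't have guessed that from the textbook structure.

So it isn't ready, and I'll make the selection in crude lysate, with extracts matched at about 1.5 mg/mL protein. For each tube I'll dry 10 µL of 200 mM fatty acid with 100 µL of 0.1% Triton X-100, then sonicate in Tris for 20 minutes. That gets 100 µL of extract, ornithine, 5–10 mM ATP and 10 mM MgCl₂, in 200 µL at pH 8, for 30–60 minutes at 30°C. I'll try all six with palmitate and 3-hydroxypalmitate separately, and give the students whichever pairing yields the clearest ATP-dependent product.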